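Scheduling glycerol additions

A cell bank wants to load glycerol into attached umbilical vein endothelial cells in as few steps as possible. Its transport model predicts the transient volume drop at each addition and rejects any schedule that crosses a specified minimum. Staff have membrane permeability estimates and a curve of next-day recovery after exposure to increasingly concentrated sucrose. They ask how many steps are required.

The step count depends on the volume floor, so establish that first. Sucrose can cause more injury than NaCl at equal nominal osmolality, meaning that its curve need not reflect volume alone. Because findings vary among laboratories, measure both solutes together, with identical timing, washes and verified osmolalities. Pick an osmolality at which neither appreciably lowers control-normalized recovery, and divide isotonic osmolality by it. If both supported 1200 mOsm/kg, for example, the floor would be 300/1200, or 25% of the osmotically active volume. Compute the shortest schedule respecting that floor, then test it with glycerol.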